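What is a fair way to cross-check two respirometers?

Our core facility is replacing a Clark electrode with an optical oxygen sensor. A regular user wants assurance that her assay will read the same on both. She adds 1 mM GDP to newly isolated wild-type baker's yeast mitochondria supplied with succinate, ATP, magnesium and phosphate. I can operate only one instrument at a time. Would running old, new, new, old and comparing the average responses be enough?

That sequence could make a good sensor look insensitive. The preparation's earliest GDP response can be about five times the later increments, which then remain steady for hours. Symmetrical ordering cannot remove this single drop.

Record one GDP run on the old instrument and list it apart. Resume there after 15–30 minutes, continuing until two consecutive rises above baseline agree within ordinary precision. Now start your balanced comparison, and recheck the old instrument afterward. Only one laboratory's strain supports this pattern, so measure the plateau instead of simply waiting for it.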